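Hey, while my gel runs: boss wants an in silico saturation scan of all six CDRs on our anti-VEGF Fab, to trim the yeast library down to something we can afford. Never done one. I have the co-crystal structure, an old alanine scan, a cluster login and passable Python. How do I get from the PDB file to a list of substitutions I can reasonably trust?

I'd run FoldX, check it against your alanine scan, and use it to discard damaging substitutions. It does that much better than it picks improvements, which suits library trimming.

First check that the structure matches your Fab's sequence, fix missing CDR atoms, remove buffer molecules, and map the CDRs to PDB numbering with ANARCI. Keep both VEGF chains, since the epitope can span the dimer. Note any bridging waters before stripping them, as predictions near them are less reliable. Then run RepairPDB.

Do the alanine mutants first, using BuildModel with five runs each, followed by AnalyseComplex with heavy and light chains grouped against VEGF. Subtract the matched wild-type interaction energy and average, so positive means worse. Recovering most hot spots with a correlation around 0.5 is good enough for filtering, though it says little about larger side chains. If that fails, check numbering and preparation. The fault may also lie in how the models were built, so before dropping FoldX, build 10 to 20 Rosetta models of wild type and each mutant, repair and score them with FoldX, and average. If agreement improves, build the full scan that way. Otherwise try Rosetta flex ddG, which allows backbone movement but is much slower.

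For the full scan, roughly 60 positions give about 1,100 substitutions. Have Python write the mutation lists and submit one array job per position, each in its own directory. Score the Fab alone too, to catch mutations that hurt folding.

As starting cutoffs, drop anything more than 1 kcal/mol worse for binding or 1.5 worse for stability. Keep confirmed hot spots fixed, and exclude new cysteines, glycosylation sites and obvious deamidation motifs. Favor positions at or just behind the interface edge, keeping three to six chemically varied options plus wild type. Look at these in PyMOL, and rescue a few rejected only for mild clashes, which a rigid backbone exaggerates.

Before ordering, multiply out the diversity and aim for tenfold more transformants. Ten positions with five options each is already about ten million variants. If that's too much, sort a single-mutant library from an oligo pool, sequence it, and combine the winners. It adds a round, but your combinations then rest on measurements.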